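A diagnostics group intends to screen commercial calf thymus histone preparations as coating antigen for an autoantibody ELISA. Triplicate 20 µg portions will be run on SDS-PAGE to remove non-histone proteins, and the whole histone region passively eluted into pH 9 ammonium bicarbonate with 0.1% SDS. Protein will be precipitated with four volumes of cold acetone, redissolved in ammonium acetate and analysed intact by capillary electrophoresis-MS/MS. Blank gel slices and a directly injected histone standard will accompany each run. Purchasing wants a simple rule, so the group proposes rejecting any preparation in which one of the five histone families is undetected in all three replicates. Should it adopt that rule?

Commercial histone preparations can really differ in composition, particularly in H1 content, so screening for missing families is sensible. Twenty micrograms should be ample for detecting major components if recovery is reasonable. Cutting out the whole histone region addresses the slower migration of H1, and blank slices will expose contamination from the gel.

The difficulty lies between the gel and the capillary. Histones are unusually basic and remain positively charged at pH 9. Dodecyl sulfate can neutralise that charge and form poorly soluble complexes, so passive elution in 0.1% SDS may recover them inefficiently. The acetone pellet must then redissolve in plain ammonium acetate, where aggregated histones may stay behind, and any residual SDS can disrupt both separation and ionisation. These losses need not be equal across families, since lysine-rich H1 behaves quite differently from the aggregation-prone H3 and H4.

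None of the controls measures this. The directly injected standard bypasses every one of those steps and shows only that the instrument can detect clean histones. Triplicates protect against occasional mishaps, but a systematic loss would recur all three times. The group could therefore reject good material, perhaps from every supplier, because of a procedure that the ELISA coating antigen would never undergo.

The rule should not be adopted yet. The group should first take 20 µg of a standard known to contain all five families, in realistic proportions, through the entire procedure in triplicate. If all five are consistently detected well above the limit, the rule is reasonable and can go to purchasing. If any family disappears or is marginal, the group should drop the gel extraction and analyse desalted preparations directly, as it already injects its standard, applying the rule to those results instead.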